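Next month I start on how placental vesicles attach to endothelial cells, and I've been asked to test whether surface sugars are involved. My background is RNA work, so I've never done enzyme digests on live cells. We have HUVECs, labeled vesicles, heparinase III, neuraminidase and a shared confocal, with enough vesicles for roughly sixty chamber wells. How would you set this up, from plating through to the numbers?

I'd digest live cells, bind vesicles in the cold to limit uptake, then fix and image. Spend about 12 wells on a pilot and 16 on each of three independent runs, ideally with different donors or vesicle preparations.

Seed passage 2 to 5 HUVECs in gelatin-coated eight-well coverslip chambers at about 40,000 per well, and use them two days later, just confluent. Practice the digests first, which costs no vesicles. Start with heparinase III at 10 mIU/ml and neuraminidase at 50 mU/ml for an hour at 37°C, in serum-free medium containing calcium and 0.1% BSA. Check supplier units, since one international unit of heparinase is about 600 Sigma units. Confirm digestion by loss of 10E4 staining for heparan sulfate and gain of peanut lectin staining for sialic acid removal. HUVEC medium often contains heparin, so leave it out from the day before.

Use the pilot for three vesicle doses, roughly 10⁸, 10⁹ and 10¹⁰ particles/ml, on mock and doubly digested cells in duplicate. Choose a clearly detectable dose below the plateau. Each main run then has mock, heparinase, neuraminidase and both enzymes in triplicate, plus duplicates of heat-inactivated enzymes and heparin competition at 10 µg/ml. Add no-vesicle and processed dye-only wells.

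After digestion, wash twice, chill for ten minutes and add vesicles in 150 µl of cold HEPES-buffered medium with BSA for 45 minutes. Wash gently three times with cold buffer containing calcium and magnesium, fix in 4% formaldehyde for 15 minutes, and stain nuclei and CD31. Skip detergent, which strips lipid dyes. If cells lift, shorten the digest and coat with fibronectin.

Take six to eight stacks per well, choosing fields by nuclei. Set gain on the brightest pilot condition at your chosen dose and keep settings fixed, with headroom for about five times the mock signal. Digestion can also increase binding, because heparan sulfate can be a barrier even when heparin inhibits. Its role varies with the vesicles and cells, so judge it from your heparinase wells: a fall supports attachment to it, and a rise supports a barrier. Measure puncta and background-subtracted intensity per cell area, average by well and then by run, and plot each run relative to mock with a confidence interval on the mean log ratio. Your n is three.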